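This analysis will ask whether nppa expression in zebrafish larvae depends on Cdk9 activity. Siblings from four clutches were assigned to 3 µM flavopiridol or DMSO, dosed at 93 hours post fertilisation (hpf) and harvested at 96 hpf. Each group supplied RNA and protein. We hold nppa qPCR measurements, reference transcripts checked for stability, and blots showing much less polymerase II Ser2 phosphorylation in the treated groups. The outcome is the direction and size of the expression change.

Adaptation complicates long exposures. Over days in refreshed flavopiridol, larval phospho-Ser2 can recover while Cdk9 rises and gata4 reverses direction. With other CDK inhibitors, cancer cell transcripts can rebound within a day despite low phosphorylation. Our exposure lasted three hours, with inhibition confirmed at harvest, so these samples already capture the early response.

We will therefore compare groups directly, calculating treated minus control ΔCt within each clutch and reporting 2^(−mean ΔΔCt) with its confidence interval. A decrease will be read as consistent with Cdk9 supporting nppa expression, although flavopiridol also inhibits other kinases.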